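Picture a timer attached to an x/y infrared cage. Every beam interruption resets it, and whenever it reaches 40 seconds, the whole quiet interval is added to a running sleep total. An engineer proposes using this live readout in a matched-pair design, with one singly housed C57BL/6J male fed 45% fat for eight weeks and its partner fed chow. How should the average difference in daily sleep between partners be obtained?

Start from what reaches the timer.

1. The sensor reports movements that interrupt a beam. Call the gaps between interruptions g. The daily readout, B, is the sum of all g lasting at least 40 seconds. Computing it live gives the same kind of score as finding pauses in a saved file.

2. Let S be true sleep, Q be waking time inside those long gaps, and M be sleep outside them. Then B = S + Q − M.

3. Subtract the lean partner from the obese one: ΔB = ΔS + Δ(Q − M). The readout gives the sleep difference only if its net error is the same on both diets.

4. Validation in healthy lean mice shows that Q − M is small in those animals. It places no limit on the error in obese ones. Pairing and averaging cannot remove an error that follows diet.

5. In obese males of this kind, beam scoring fails to recover the extra one to two hours a day established by EEG, even with clearly lower counts. Timer settings of 20, 30 and 50 seconds fail as well.

6. The reason is unsettled. A wider body might trip beams with less movement, altering the error term, or sparse cages might change sleep and shrink ΔS itself. A ΔB near zero cannot distinguish these cases, so it does not imply equal sleep.

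7. EEG/EMG identifies sleep from brain and muscle signals and gives S in either case.

Keep the interruptions as a measure of locomotion. After a week's acclimation to solitary caging, save three days of 10-second bins and total them over two hours, each lighting phase and 24 hours. For sleep, record EEG/EMG from both partners in matching housing, subtract the lean mouse's daily total from the obese mouse's, and average those differences across pairs.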